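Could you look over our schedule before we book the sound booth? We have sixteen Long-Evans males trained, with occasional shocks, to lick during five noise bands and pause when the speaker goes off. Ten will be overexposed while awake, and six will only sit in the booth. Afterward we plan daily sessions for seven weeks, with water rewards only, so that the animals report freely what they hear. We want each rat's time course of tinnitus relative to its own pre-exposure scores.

Change one thing before you start: carry the training shocks through all seven weeks, in both groups. Once licking in silence costs nothing, normal rats resume it. Your booth-only animals would then exceed their old scores and appear to have tinnitus too. Light, occasional punishment holds them down while still allowing tinnitus-like licking to show.

Fix the settings during final training. Use the weakest one-second shock that gets each rat off the spout, usually 0.25–0.75 mA. Deliver it for no more than half of silent licks and never in the opening two seconds, with ceilings of two per preceding band and ten a session. Do not raise the current when an exposed rat starts licking more.

For each band, plot licks per following silent trial against the top of four stable baseline sessions. Expect early positives, remissions and relapses, and reserve a lasting diagnosis for consistent elevation across weeks five to seven. Verify that controls remain within their limits and sound licking is unchanged. Report remissions cautiously, because some could be learned.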